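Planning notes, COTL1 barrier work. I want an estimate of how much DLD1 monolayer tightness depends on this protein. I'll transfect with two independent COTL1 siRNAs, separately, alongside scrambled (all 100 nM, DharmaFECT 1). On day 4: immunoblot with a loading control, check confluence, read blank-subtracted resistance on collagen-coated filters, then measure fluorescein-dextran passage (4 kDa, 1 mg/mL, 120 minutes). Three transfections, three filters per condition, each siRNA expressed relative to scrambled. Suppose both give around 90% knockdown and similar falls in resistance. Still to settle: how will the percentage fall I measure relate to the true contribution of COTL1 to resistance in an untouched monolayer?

I picture a cell taking up lipid and siRNA, then building junctions while its COTL1 gradually runs down. At 100 nM it may lose unintended transcripts too, but two independent sequences would have to cause similar leaks by coincidence, so I doubt that explains much.

By day 4 it still has about a tenth of its COTL1. If resistance responds proportionally, I capture roughly nine tenths of the full effect, or less if a little protein goes a long way.

My scrambled cells have also been through transfection. Any lingering leak conducts in parallel with the junctions, so normalising doesn't quite cancel it. For illustration, if depletion raises conductance from 1 to 2, resistance falls 50%. A shared leak of 0.2 makes that 45%, and it takes a leak that halves control resistance to make it 33%. After four days' recovery, I expect the milder case, though visible confluence can't prove it.

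I'd therefore treat the measured fall as a reasonable estimate that probably understates COTL1's contribution somewhat in a day-4 monolayer. It isn't a strict lower bound, and I wouldn't scale it up by knockdown efficiency. Untransfected filters reading close to scrambled would support carrying the figure over to untouched cells.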